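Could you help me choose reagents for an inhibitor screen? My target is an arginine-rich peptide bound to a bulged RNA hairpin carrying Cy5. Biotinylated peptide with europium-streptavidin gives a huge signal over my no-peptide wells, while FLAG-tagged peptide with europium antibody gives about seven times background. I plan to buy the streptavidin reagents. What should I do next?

Hold the order until you know which signal can be displaced. Streptavidin can give bright, largely nonspecific signal that hides inhibitors. In both formats, substitute bulge-deleted Cy5-RNA and, separately, tagged arginine-substituted peptide. The 665/615 nm emission ratio should fall toward background. Then add unlabeled partners, starting at tenfold excess. Wild types should compete, and mutants should not. Buy whichever format passes, since seven times background can be ample. If both fail, try a shorter hairpin. The evidence against streptavidin comes only from Tat-TAR, so let your own controls decide.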